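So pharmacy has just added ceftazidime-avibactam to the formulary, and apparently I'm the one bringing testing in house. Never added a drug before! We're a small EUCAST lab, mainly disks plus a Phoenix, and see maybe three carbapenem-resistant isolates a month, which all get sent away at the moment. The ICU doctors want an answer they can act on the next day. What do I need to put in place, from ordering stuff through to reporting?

I'd use disk diffusion plus a rapid carbapenemase lateral flow test. That gives ICU the mechanism the day you have colonies and a susceptibility result the next morning.

1. Order EUCAST-strength ceftazidime-avibactam 10-4 µg disks (30-20 µg is the CLSI version) and a lateral flow kit covering KPC, OXA-48-like, NDM, VIM and IMP. Buy small packs to limit expiry waste.

2. Get K. pneumoniae ATCC 700603, which checks the avibactam component, to use alongside E. coli ATCC 25922 and P. aeruginosa ATCC 27853. At your volume, run QC with each test.

3. Use your usual Mueller-Hinton agar, 0.5 McFarland inoculum and 18 ± 2 hours at 35 ± 1°C in air. Susceptible is at least 13 mm for Enterobacterales and 17 mm for P. aeruginosa, or an MIC of 8 mg/L or less. Confirm these and any areas of technical uncertainty in the current EUCAST tables. There are no Acinetobacter breakpoints.

4. Verify against acceptance criteria agreed with your quality lead. A reasonable plan is five days of QC and 20 to 30 isolates with reference results, including resistant ones. Your referral lab may supply some.

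5. Add the disk and lateral flow as soon as carbapenem resistance is suspected. For ICU patients who are known carriers, include the disk in the first susceptibility run, which saves a day.

6. Have the lateral flow result before releasing any carbapenem-resistant isolate as susceptible, including P. aeruginosa. Some NDM, VIM or IMP producers test susceptible, even by Phoenix or broth microdilution with QC in range. Report these producers as resistant whatever the zone or MIC, because avibactam doesn't inhibit them, and refer urgently for aztreonam-avibactam or cefiderocol testing. KPC and OXA-48-like producers are usually susceptible, but retest new isolates during treatment, as resistance can emerge.

7. Set up the SOP, LIS codes, training and EQA, and agree who phones ICU and infection control. Keep referring isolates, especially those with borderline zones or unexplained resistance.

A Phoenix panel containing the drug is worthwhile if you're changing panels anyway, while gradient strips suit occasional MIC requests. Either needs its own verification.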